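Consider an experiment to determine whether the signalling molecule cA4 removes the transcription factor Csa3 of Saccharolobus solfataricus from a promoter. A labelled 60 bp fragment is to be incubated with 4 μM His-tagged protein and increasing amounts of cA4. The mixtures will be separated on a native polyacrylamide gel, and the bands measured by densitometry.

Micromolar Csa3 precipitates with DNA and keeps it out of the gel. Excess cA4 increases free probe while the shifted band persists, probably because it prevents that precipitation. A stronger free band therefore cannot establish release.

Run unrelated DNA alongside at equal input, with and without cA4. Measure soluble complex separately from well and missing signal, all relative to the DNA-only lane. Then spin out the precipitate, check what remains, and measure Kd in the cleared solution. Claim release only if cA4 weakens promoter binding there beyond replicate error.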